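How can a working assay miss something plentiful?

Papillomavirus breaks its circular genome when it inserts into human DNA, and PCR can reveal this through the loss of a short viral segment. Yet only breaks or deletions affecting that segment register. Viruses that opened elsewhere are scored as never having integrated.

Influenza typing primers validated mainly on bird viruses can fail on pig swabs rich in virus. Another viral gene still amplifies from those swabs, so the probable explanation is that the swine lineages match the primers poorly.

Both assays inspect one small site and overlook versions that don't show the expected feature there.

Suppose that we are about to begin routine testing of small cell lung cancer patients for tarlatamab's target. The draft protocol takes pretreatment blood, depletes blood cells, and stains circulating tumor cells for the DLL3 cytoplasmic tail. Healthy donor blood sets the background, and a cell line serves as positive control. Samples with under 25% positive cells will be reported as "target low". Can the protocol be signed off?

Here too a single site speaks for every version of the target. The tail corresponds to the primer site, and the cell line to the bird viruses on which everything works. Tarlatamab binds the extracellular domain, so a tumor with a different tail could be labelled "target low" and still respond. Altered splicing appears able to do this, although the evidence is slight and the frequency unknown. Neither controls nor extra cells would expose it. Add these steps, which are reasoned but not clinically validated, before signing:

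1. Set aside a second pretreatment aliquot and material for RNA.
2. Report abundant unstained cells as "cytoplasmic epitope not detected", and do not exclude the patient on that basis.
3. Stain the spare aliquot for the extracellular domain, preferably unpermeabilized.
4. Amplify and sequence the transcript's tail region alongside a control that stains positive.
5. Take surface signal plus altered splicing as support for a false negative, and two negative stains plus scant transcript as support for low expression.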